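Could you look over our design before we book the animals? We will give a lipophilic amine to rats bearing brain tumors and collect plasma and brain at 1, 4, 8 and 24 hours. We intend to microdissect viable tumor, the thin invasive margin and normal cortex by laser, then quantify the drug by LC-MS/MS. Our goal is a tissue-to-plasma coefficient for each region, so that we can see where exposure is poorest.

Make one essential addition: at every time point, save trimmed tumor and cortex from each rat for conventional homogenization. Microdissection may recover much less drug from one than the other, and your model would mistake that for poor penetration. Spiking standards into the extracts cannot expose this.

Before starting, test stability in both matrices under your dissection conditions, and keep bench time short.

For each tissue, fit both sample types jointly with dC/dt = k × (R × Cplasma − C). Here C is tissue concentration, k is the equilibration rate constant, and R is the coefficient you want. Let the model predict C for homogenates and f × C for laser samples, with a separate recovery factor f for tumor and cortex. Compare the resulting R values with their intervals.

The margin has no homogenate, so provisionally assign it the factor of whichever tissue it most resembles, then rerun with the other.

Finally, overlay the time courses before and after scaling. A persistent mismatch suggests that a constant f is inadequate. Identify all scaled values and borrowed factors when you publish.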